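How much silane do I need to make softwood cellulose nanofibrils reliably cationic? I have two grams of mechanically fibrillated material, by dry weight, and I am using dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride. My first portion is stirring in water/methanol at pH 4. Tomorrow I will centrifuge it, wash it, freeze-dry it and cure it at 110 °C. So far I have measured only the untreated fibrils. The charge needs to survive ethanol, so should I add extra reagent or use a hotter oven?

Most people would add more silane and then turn up the oven, but neither is likely to help. At pH 4 even a generous excess can leave mere traces after a water wash and nothing detectable after ethanol. The likely reason is that condensation is too slow, so the reagent leaves in your supernatant before it is ever heated.

What you need is about a day at pH 8. For each gram of dry fibrils, stir 83 mL of 42 wt% methanolic silane in 333 mL of water for two hours, adjusted to pH 8 with dilute sodium hydroxide. Meanwhile, disperse 33 g of 3 wt% fibril suspension in 133 mL of methanol for half an hour. Combine them, check the pH again, and stir for 24 hours at room temperature. Keep your washing and drying steps, and cure for one to three hours. This is a heavy dose, but lower ones have not been validated.

The drawback is that you will get some particles roughly 10 µm across. Fibril types may also differ, so test an ethanol-washed sample. You want a positive zeta potential and alkyl infrared bands near 2850 and 1467 cm⁻¹ that stand out from your untreated reference.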